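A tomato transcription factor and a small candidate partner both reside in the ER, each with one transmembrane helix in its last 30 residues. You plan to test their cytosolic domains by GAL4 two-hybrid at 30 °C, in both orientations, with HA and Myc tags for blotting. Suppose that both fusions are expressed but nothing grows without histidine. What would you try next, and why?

Model answer. The experiment tests trimmed proteins, whereas the question concerns whole ones. A piece removed for convenience may normally add contacts or hold its owner in a productive position, so trimming tends to understate an interaction. The protein Bcl-xL illustrates this: without its membrane anchor it remains folded, yet can stop inhibiting a calcium channel, possibly because it is no longer concentrated or oriented at the membrane.

Here both tomato proteins have lost their anchor regions. Good expression cannot show that the remainder is enough for binding, so rejecting the candidate could mean rejecting a true partner.

I would next test the full-length proteins in the same assay. One might expect anchors to keep them from nuclear reporters, but anchored ER pairs can give selective signals, by an unknown route, and can lose them on truncation. I would clone each gene through its native stop codon, with the GAL4 domain at the N-terminus, as both bait and prey. In each orientation I would compare the intact pair, each single truncation and the double truncation, on histidine and adenine selection. Controls would include empty vectors and an unrelated tail-anchored ER protein. Growth confined to the intact pair would show that the signal needs the anchor regions.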